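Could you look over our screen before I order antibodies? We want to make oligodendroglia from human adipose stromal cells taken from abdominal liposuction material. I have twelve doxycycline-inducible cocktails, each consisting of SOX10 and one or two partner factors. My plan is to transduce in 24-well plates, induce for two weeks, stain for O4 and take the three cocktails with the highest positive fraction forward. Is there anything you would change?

All twelve cocktails contain SOX10. In adult rat adipose stromal cells, Sox10 alone yields dividing, O4-positive cells that remain flat and unbranched, so O4 passes incomplete cocktails. The workable readout there is a count of small, branched cells expressing myelin-associated glycoprotein (MAG), taken no sooner than three to four weeks.

Neither that readout nor its timing is established for human cells, and the successful rat combination of Sox10, Olig2 and Zfp536 may not work in yours. Start with a pilot.

1. Grow vector-only, SOX10-only and three-factor wells for six weeks in doxycycline.
2. Stain for MAG and count the small, branched, positive cells.
3. If these appear mainly with three factors, rank your twelve cocktails that way, including both controls and using O4 as support. Confirm the leaders by axon ensheathment, still in doxycycline.
4. Otherwise, keep every candidate, because either the marker or the conversion could have failed. Check transduction, extend the culture if all wells are negative, and try MBP and MOG qPCR against SOX10 alone.

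Order the MAG antibody and run the pilot first.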